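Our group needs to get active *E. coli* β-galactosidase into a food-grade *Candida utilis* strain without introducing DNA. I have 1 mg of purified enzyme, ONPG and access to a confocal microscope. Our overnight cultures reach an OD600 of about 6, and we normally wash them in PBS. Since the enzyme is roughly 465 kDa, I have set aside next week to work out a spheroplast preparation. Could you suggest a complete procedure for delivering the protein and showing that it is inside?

Use the cell-penetrating peptide Xfect on intact cells. Despite the enzyme's size, they acquire roughly the same activity as spheroplasts, although its route through the wall is unknown. Digestion would cost you time and leave fragile cells for no established gain.

Give next week to buffer, which matters most, and to growth phase. Young cells in salt-free MES should yield somewhat more than double the activity of the standard PBS procedure.

1. Dilute your overnight culture into fresh YPD, let it regrow, and harvest before OD600 reaches 1.
2. Wash and resuspend at about 4 × 10⁷ cells per mL in 10 mM MES, pH 6.0, with no added salt.
3. Combine 4–5 µg of enzyme per reaction with Xfect and leave it for 30 minutes at room temperature. Prepare a control with enzyme but no peptide.
4. Add the mixtures to cells for 60 minutes at 30°C, then wash with PBS. Cells that must grow afterward need 30 minutes of recovery in YPD at 30°C.
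5. Remove surface enzyme from one portion with 1% trypsin in PBS for five minutes at 37°C. Wash, lyse and assay with ONPG.
6. Calculate OD420/(minutes × assay volume in mL × OD600), convert with a standard curve, and compare against the control.
7. Expose another portion briefly to 50 mM citrate, pH 4.0, and return it immediately to PBS. Image with a permeant fluorogenic substrate, titrated to avoid saturation. The rim should dim while the interior stays bright.

These conditions rest on a single strain of this species, so try both MES and PBS with your own early-log and mid-log cells. Assay free enzyme in both buffers to distinguish better delivery from better catalysis. Finally, interior fluorescence could come from endosomes, so any claim of cytosolic delivery needs a separate functional test.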